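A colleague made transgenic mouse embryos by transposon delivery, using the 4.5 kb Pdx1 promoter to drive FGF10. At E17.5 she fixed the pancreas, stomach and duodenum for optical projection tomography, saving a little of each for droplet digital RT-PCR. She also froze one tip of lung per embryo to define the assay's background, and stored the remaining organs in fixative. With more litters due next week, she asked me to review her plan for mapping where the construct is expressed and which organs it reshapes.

An expression map taken late in gestation reflects both where a promoter was active and which cells its cargo kept around. Pdx1 is weakly and briefly expressed in early lung. FGF10 maintains lung progenitors and appears to preserve the cells that would otherwise turn the promoter off. Expect malformed lungs in roughly half of Pdx1-FGF10 founders, sometimes in just one lobe, although the rate with transposons may differ.

Her lung tip therefore cannot define background. If it is positive, she will subtract real signal, and if it is negative, she may overlook an affected lobe beside it. I recommended these changes.

1. List the other foregut organs that respond to FGF10, using receptor expression and knockout phenotypes. Treat lung as an expected expression site.
2. Stain their wild-type buds for PDX1, including lung at E12.5, with exposures long enough to show faint signal.
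3. Keep collecting before birth, since affected pups may die at delivery. Retrieve the stored lungs and scan those of every founder for enlarged lobes and widely spaced terminal branches.
4. In the new litters, take RNA and sections from all five lobes, labeling each separately. This change matters most.
5. Use transgene-specific primers, then locate the producing cells by in situ hybridization at several levels. A small cluster can secrete enough to distort a large region.
6. Define background with nontransgenic littermates. Even a normal-looking transgenic lobe may have been exposed earlier.
7. Count affected independent founders, because recurrence implicates the construct over the insertion site. The chance of seeing at least one among n is 1 − (1 − p)^n, about 97% for five founders at a frequency p of one half.
8. Co-stain for FGF10 and PDX1, looking for abnormal PDX1 persistence.

Persistence would support the maintenance explanation without proving it, since the promoter fragment may also lack repressor elements.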